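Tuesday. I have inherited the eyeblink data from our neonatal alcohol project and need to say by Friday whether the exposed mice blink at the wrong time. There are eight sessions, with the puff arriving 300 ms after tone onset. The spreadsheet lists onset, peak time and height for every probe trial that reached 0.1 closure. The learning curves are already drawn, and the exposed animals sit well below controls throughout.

Those low curves matter. Stray lid flickers can clear 0.1, and where learned blinks are scarce, flickers fill more of the spreadsheet. Averaging everything could give me false shifts in both onset and peak.

I'll plot height against latency first, checking for a smear of tiny events and for heights that both groups share. My main fit for each timing measure will be `latency ~ exposure + height + factor(session) + (1|mouse) + (1|mouse:session)`. Trial heights stay raw, because centering within animal or group defeats the adjustment. Alcohol might really change size and timing together, so I'll show the fit without height alongside.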